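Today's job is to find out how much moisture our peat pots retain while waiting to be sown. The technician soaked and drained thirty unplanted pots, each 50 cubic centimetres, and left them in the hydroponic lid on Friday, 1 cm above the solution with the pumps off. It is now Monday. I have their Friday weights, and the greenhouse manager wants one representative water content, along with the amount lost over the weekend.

Could anything have resupplied these pots? With established plants I would look underneath first, since even three roots clinging together can carry solution over this gap and keep peat above 70% water by volume. That can split a tray into wet and dry pots according to which plants have formed bundles. These pots are unplanted, though, so there are no roots to make a connection. A random sample and an ordinary mean will answer the question.

I will pick ten positions across the lid and weigh those pots straight away. Subtracting today's weight from Friday's gives each pot's weekend loss, with one gram equal to about one millilitre. Then I will oven dry them until their weights stop changing. Today's percentage of water by volume is 100 times the grams lost in the oven, divided by 50.

The manager will get the mean and standard deviation for both quantities, with a note of the gap, the pot size and the three days of waiting.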